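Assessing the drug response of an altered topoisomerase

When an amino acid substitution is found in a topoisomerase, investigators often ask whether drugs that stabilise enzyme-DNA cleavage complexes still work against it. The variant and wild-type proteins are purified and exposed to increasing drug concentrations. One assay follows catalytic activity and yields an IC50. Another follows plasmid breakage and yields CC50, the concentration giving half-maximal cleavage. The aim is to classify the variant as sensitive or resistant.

Classification requires the height of the cleavage curve. A variant whose maximal cleavage has collapsed can be resistant despite an unchanged IC50 and a lower CC50. Catalytic inhibition need not trap many complexes, and half of a tiny maximum is still tiny.

Titrate both enzymes to saturation at matched enzyme and DNA concentrations, after verifying drug-free activity. Express the induced product, nicked or linear plasmid, as a percentage of input DNA. Fit cleavage = baseline + A × c^h / (CC50^h + c^h), where c is concentration, h is the Hill slope and A is the net rise above that enzyme's drug-free baseline. Then calculate A(variant)/A(wild type) with replicate uncertainty, distrusting CC50 when A is small.

Sensitivity means that both plateau and potency survive. A markedly lower plateau or higher CC50 supports resistance, modest plateau losses are partial responses, and normal midpoints alone leave the question open. Evidence is limited to a few bacterial variants and no cutoff is validated, so confirm in otherwise identical cells, allowing for masking by a second sensitive target.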